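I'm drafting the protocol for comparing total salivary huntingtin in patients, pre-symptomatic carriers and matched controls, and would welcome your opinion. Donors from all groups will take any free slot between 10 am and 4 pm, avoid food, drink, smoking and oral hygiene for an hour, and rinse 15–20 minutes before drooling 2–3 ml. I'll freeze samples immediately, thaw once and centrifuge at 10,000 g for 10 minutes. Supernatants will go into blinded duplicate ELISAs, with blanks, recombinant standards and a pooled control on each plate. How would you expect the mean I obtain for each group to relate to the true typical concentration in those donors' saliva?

The ELISA reads soluble huntingtin against your recombinant standard. Freezing releases some from shed cells, which reasonably counts towards a total, and that spin clears debris while leaving soluble protein in the supernatant. Could the rinse dilute it? Only a millilitre or so stays in the mouth, and at roughly 0.3–0.4 ml of saliva a minute, that is replaced several times before collection. Any time-of-day variation should just add scatter, since all groups share the slots.

So I'd expect each mean to sit close to that group's typical daytime concentration, as calibrated by your standard and within sampling error, with no group pushed up or down relative to the others.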